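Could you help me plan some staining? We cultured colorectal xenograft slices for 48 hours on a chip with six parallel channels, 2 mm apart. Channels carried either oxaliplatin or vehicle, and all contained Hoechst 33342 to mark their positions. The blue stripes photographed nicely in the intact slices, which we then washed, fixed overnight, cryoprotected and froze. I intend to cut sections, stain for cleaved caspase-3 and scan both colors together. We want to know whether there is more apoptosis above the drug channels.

Scan the Hoechst while the sections are still dry, before any buffer touches them. The stripes can survive fixation and cutting, yet spread to every nucleus on wetting, probably because leftover dye reaches cells that are now all permeable. Your planned scan could show widened lanes or uniform blue. Omitting DAPI or taking a quick picture in PBS won't protect you.

1. Cut serial sections perpendicular to the stripes, and keep some unwetted in reserve.
2. Warm the frozen slides in a closed box with desiccant to guard against condensation, then air-dry them in the dark.
3. Scan whole sections with no buffer, mountant or coverslip, recording Hoechst and the tissue outline.
4. Before going further, confirm that you see the labeled delivery surface and six bands, 2 mm apart, that match your photographs. If a slide has been wetted, take its map from a dry neighbor.
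5. Stain the scanned sections for cleaved caspase-3 and image again. DAPI is fine now, because the map is saved.
6. Align each stained image to its dry scan using edges, holes and tears. Never use the caspase signal, since that would build in your answer. Alignment error must be much smaller than your measuring strips are wide.
7. Mark lane centers on the dry scan and transfer them. In strips of equal width and depth, divide caspase-positive area by tissue area, then compare oxaliplatin with vehicle.

Don't count the gaps between channels as untreated, since reagents can travel hundreds of micrometers sideways in two days. Check your spacing by running the highest dose in an isolated channel and measuring how far the response extends.

The spreading on wetting is a qualitative observation, with its speed unmeasured and its mechanism untested. Image a spare section before and after adding PBS to see how your tissue behaves.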